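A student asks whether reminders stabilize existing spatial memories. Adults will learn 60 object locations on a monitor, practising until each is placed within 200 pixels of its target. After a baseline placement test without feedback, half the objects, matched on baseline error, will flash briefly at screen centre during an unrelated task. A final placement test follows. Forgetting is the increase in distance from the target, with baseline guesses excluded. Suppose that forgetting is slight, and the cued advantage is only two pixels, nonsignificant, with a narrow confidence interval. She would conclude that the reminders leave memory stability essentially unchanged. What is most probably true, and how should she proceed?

The narrow interval makes low power a poor explanation for the small difference in target error. Matching on baseline error limits unequal regression to the mean, and excluding guesses removes items with little memory to preserve. Central flashes could pull responses towards the middle, but nothing given points to that. Slight forgetting matters more, since it leaves little for a reminder to rescue on this measure.

Yet slight forgetting by this definition does not mean that the memories stayed still. Training accepts placements up to 200 pixels away, so a participant can settle on a remembered location well off the target. The baseline test gives no feedback and the reminder gives no location, so any stabilization should preserve that remembered position, including its error.

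Consider an object placed 80 pixels left of its target at baseline. A final placement at the same spot scores zero forgetting, but so does one 80 pixels to the right, despite a shift of 160 pixels. An unstable memory that drifts towards the target even scores as improved. Random drift does increase average target error, but only weakly when it is small relative to the existing offset. A sideways shift of 20 pixels from that baseline adds only about two and a half pixels. A real difference in stability could therefore produce just the result described.

The reminders probably have little effect on accuracy, but they may well hold memories closer to their baseline positions. That benefit is a reasonable expectation rather than an established result, while the insensitivity of her measure follows directly from geometry. She should use the existing coordinates to calculate the distance between each object's baseline and final placements, then compare cued and uncued objects within participants, keeping the same exclusions and labelling the analysis exploratory. Only a tight null on that measure would support her conclusion about stability.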